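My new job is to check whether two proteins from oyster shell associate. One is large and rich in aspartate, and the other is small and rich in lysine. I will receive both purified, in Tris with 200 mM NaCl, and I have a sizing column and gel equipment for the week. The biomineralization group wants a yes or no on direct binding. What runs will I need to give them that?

A quick "no" from the supplied buffer could just mean that salt had separated the proteins. Their compositions suggest charge attraction, and even cutting to 50 mM might miss it. Adenovirus hexon and lactoferrin hold at 5 mM NaCl yet mostly part at 10 mM. Whether shell proteins behave similarly is something I have to test.

I'll dialyze both into 20 mM HEPES, 5 mM NaCl, pH 7.2, mix with the smaller one in twofold molar excess, and allow five minutes on ice. If nothing precipitates, I'll run that buffer alongside the original, with each protein alone in both.

A quick "yes" could be wrong too, since the lysine-rich protein might vanish onto the resin. I need both bands in the same fractions. I'll look for unbound protein in a high-salt wash and then re-equilibrate.

Co-elution in both buffers means I keep the original, and co-elution in neither sends me to a solution assay. If only 5 mM works, I'll find the limit in small salt steps, confirm without resin, and report binding with its relevance to the oyster unproven.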